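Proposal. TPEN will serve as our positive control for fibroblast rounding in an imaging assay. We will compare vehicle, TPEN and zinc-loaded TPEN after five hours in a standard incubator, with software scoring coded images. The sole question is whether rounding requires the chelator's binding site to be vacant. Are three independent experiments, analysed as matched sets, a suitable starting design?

Review. Subjective scoring would be the first objection, but coded, automated analysis removes it. The design also resembles those that credit a reagent's whole effect to one target, and go wrong when a second one changes. Iodide used repeatedly against peroxide in petals, for instance, unexplainedly raises superoxide staining too. With oxygen available, TPEN captures Cu(I) as Cu(II), and zinc loading blocks this as well, so naming the responsible metal takes PSP-2, a copper-selective chelator, and its loaded form.

That error requires a claim about which metal matters, and you make none. Whether a vacant site is needed is exactly what zinc loading tests. Proceed with your three groups on each plate, average wells within each experiment, and report the paired difference between empty and loaded TPEN with its confidence interval.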